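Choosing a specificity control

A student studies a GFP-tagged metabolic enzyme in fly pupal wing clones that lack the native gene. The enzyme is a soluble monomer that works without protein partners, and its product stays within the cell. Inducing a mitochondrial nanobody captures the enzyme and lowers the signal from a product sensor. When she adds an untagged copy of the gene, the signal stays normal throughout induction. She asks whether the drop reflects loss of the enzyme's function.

It does, and she can report an ordinary rescue. An untagged copy becomes unreliable when the captured protein is a scaffold in multivalent assemblies. Sudden extraction can then disrupt shared complexes, briefly freeing partners even in neighboring cells. This enzyme works alone, so captured molecules have no assembly through which to disturb untagged ones. She should average the sensor signal per wing, compare the genotypes at matched times, and include the usual heat-only, nanobody-only and uninduced controls. No search for transient release or spread is needed.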